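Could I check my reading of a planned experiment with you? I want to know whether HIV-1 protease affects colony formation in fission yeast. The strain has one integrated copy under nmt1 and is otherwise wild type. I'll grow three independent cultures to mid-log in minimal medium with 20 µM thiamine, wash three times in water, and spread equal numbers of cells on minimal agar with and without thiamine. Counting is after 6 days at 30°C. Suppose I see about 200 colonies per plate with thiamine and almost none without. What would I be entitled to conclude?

If I imagine this result misleading me, the place I look first is the switch itself, because the two plates differ in thiamine as well as in protease expression. Could the cells simply need the vitamin? To take 200 colonies to almost none, they would have to be effectively auxotrophic. Wild-type fission yeast makes its own thiamine and routinely forms colonies on minimal agar without it, well within six days at 30°C. The exception would be an integration that destroyed the native nmt1 gene, which is needed for thiamine synthesis, but an otherwise wild-type strain retains that gene. I therefore don't find starvation a credible explanation.

Next I wonder whether the water washes or the general burden of strong expression could be responsible. The same washed cells go onto both plates, so the 200 colonies show that they survived handling. Cells also ordinarily tolerate harmless proteins expressed from nmt1, even on multicopy plasmids, so a single copy is very unlikely to abolish growth through burden alone. Stored thiamine will delay induction for several divisions, but that would give microscopic colonies that then stall, and it works against seeing an effect.

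I would conclude that inducing HIV-1 protease strongly inhibits colony formation in this strain under these conditions. Plating the parental strain alongside would document the thiamine point cheaply, though I expect it to grow on both media. The counts alone would not tell me whether the cells die or arrest, or whether proteolytic activity is responsible. For those further claims, I would test recovery on thiamine after induction, and use an active-site mutant such as D25N or rescue by a protease inhibitor.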